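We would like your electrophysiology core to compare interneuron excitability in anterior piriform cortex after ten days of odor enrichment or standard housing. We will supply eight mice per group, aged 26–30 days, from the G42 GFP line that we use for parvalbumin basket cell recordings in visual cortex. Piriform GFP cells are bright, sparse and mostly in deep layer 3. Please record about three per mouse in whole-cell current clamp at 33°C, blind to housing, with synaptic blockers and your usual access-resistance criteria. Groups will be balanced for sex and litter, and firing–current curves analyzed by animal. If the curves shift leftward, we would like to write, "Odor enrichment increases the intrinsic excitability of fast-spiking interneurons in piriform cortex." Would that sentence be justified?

The sentence claims both that enrichment increases intrinsic excitability and that the affected cells are fast-spiking. If both are true, GFP cells from enriched mice should fire more at a given current. The issue is whether that shift could also appear with either claim false.

Synaptic blockers remove altered fast synaptic drive as an explanation. Blinding and access-resistance criteria address selection and recording quality, while balancing litters also balances age. Analysis by animal avoids treating about 24 cells per group as independent. A statistically supported shift would therefore be good evidence of a difference in the sampled cells.

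Their identity, however, rests only on GFP. G42 is a Gad1 BAC transgenic line, so its fluorescence does not directly report parvalbumin. Its preference for fast-spiking basket cells in visual cortex reflects how the transgene happens to be expressed there, and need not carry over to three-layered paleocortex with different interneuron populations. Bright, sparse cells in deep layer 3 do not settle the matter, because that layer also contains multipolar interneurons that are not fast-spiking. If the line labels those cells, enrichment could produce exactly the same leftward shift with no fast-spiking neuron recorded. If it labels a mixture, unequal sampling of types could itself shift the curves.

The planned current steps can distinguish these possibilities. At this age and temperature, fast-spiking cells should show narrow spikes of roughly 0.5 ms or less at half-height, deep and brief afterhyperpolarizations, and sustained high-frequency firing with little adaptation. Parvalbumin staining would be supportive, but would not establish firing type.

The sentence would therefore not be justified by the shift alone. Before committing the cohort, record piriform GFP cells from a few standard-housed mice against preset fast-spiking criteria that exclude rheobase. If they qualify, proceed and apply the same criteria blind to every study cell, in which case a shift would support the wording. Otherwise, the claim must be limited to "G42 GFP-positive interneurons in anterior piriform cortex."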